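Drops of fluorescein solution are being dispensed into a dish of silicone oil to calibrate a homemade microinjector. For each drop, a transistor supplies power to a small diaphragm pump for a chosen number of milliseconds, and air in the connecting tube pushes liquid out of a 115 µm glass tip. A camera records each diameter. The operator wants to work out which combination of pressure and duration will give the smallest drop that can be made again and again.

No drop forms until pressure exceeds 2γ/R, with γ the interfacial tension and R the meniscus radius. Suppose the starting pump builds pressure as P ≈ kt. Flow then begins at t₀ = 2γ/(Rk). Weaker drive lowers k, magnifying both this delay and its fluctuations, so dependable ejection demands longer pulses, with roughly double the volume.

Hence, maximize k by using full pressure. With the needle unrestricted, step down from 10 ms by 1–2 ms, keeping the briefest pulse whose replicate volumes, πd³/6, remain consistent. This model is unverified, so measure whether you reach roughly 25 nL.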